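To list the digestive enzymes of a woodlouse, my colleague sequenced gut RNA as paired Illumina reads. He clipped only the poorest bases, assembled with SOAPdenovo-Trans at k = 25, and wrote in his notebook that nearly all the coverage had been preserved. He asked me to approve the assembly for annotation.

I would reassemble first. Gentle trimming suits Trinity and Trans-ABySS, but it can cost SOAPdenovo-Trans about half its BUSCO gene recovery at this k. Run Rcorrector on the raw files, then Trimmomatic with adapter clipping, `SLIDINGWINDOW:4:15` and `MINLEN:30`, even if a quarter of the reads go. The size of the benefit in woodlice is uncertain, so compare BUSCO scores before and after. Also test the filtered reads at k = 21 or with multiple k-mers against Trinity, since either setting may recover as many genes or more.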